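How much does a normal signal guarantee? Cytomegalovirus treated with an entry inhibitor may bind cells normally on ice, yet be poorly retained in the warm, possibly because cold binding reports only tethering and misses the firmer attachment that must follow.

In ageing mutant flies, a membrane stain can show full-length nerve branches on flight muscles even as their synapses deteriorate, since it labels membrane either way. Both readouts confirm a prerequisite and overlook a failure beyond it.

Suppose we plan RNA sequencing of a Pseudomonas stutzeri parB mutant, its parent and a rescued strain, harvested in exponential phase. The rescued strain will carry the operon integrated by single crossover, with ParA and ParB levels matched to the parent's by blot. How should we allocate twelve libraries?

Protein abundance is our prerequisite, and chromosome partition lies beyond it. If partition still fails, real consequences of the mutation will be filtered out as unrescued. In P. aeruginosa, limited evidence shows that integrants with normal-looking Par levels can, for unknown reasons, retain segregation and motility defects that native locus restoration corrects. Suspect this in P. stutzeri until tested.

1. Include sacB and select a second crossover.
2. Confirm loss of vector, duplication and mutant allele by PCR and sequencing.
3. Compare motility and anucleate frequency in parent, mutant, integrant and revertant under matched conditions, counting at least 5,000 cells for full rescue.
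4. Once recovery is confirmed, give four libraries each to parent, mutant and revertant.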